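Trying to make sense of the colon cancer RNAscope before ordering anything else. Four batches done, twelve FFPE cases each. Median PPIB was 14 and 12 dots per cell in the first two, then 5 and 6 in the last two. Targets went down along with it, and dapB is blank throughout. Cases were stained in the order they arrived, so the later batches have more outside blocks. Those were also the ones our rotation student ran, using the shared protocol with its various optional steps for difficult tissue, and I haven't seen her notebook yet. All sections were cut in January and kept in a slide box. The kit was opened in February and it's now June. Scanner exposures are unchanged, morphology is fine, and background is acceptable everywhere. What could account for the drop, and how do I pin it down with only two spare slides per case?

My best bet is fixation or handling of the outside blocks, but source, operator and section age all changed together.

- Overfixed outside blocks may need longer retrieval or protease, although neither rescues degraded RNA.
- The optional steps could have overtreated or undertreated the tissue, even with good morphology. Specify one pretreatment. If she used an alkaline peroxide photobleach before hybridization, that can cost dots, probably by degrading RNA. Omit it, or move it between AMP3 and the first HRP reagent and check PPIB against an unbleached control.
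- Sections can lose signal beyond about three months at room temperature. Recut if possible, and store desiccated at -20°C.

Before using any slides, read her notebook and split PPIB by source within each batch. If the late in-house cases still score around 12, the outside blocks are probably responsible.

Then run PPIB yourself with the original protocol on one spare each from two good early cases, two late in-house cases and two late outside cases. Include a freshly cut control block.

- If only outside cases stay low, ask about fixation and try 30 minutes of retrieval instead of 15 on one case.
- If late cases recover, the difference lay in those runs.
- If early cases drop but the fresh control works, it is storage.
- If the control is also weak, check reagents and equipment temperatures before reordering.

Include your targets if multiplexing, so successful slides count as data. For cases that stay low, apply a consistent PPIB cutoff, since normalization only partly corrects RNA loss.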